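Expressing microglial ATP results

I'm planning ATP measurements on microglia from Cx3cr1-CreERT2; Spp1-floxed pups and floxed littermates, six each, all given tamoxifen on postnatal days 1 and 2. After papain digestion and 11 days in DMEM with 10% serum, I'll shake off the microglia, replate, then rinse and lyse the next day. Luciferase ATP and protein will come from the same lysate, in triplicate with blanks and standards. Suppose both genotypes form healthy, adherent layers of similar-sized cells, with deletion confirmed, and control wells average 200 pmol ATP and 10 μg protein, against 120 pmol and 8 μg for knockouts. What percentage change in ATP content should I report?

Luciferase light output, after blank subtraction and conversion with your standards, tells you how much ATP was in the whole well. That depends on both the amount of cellular material and how much ATP it contains. Dividing by protein from the same lysate corrects for the amount of material, and because your cells are of similar size, it is also a reasonable proxy for ATP per cell.

The lower protein in the knockout wells raises the question of whether losing Spp1 impairs survival. Dying cells lose ATP quickly, so they could lower the ratio if they stayed in the well and still contributed protein. To explain this result, however, roughly a quarter of the knockout protein would have to come from cells with essentially no ATP. That does not fit healthy, adherent layers that have been replated and then rinsed before lysis. Any cells that detached earlier contribute neither ATP nor protein, so the normalisation already accounts for their loss.

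The controls contain 200 pmol ÷ 10 μg, or 20 pmol ATP per μg protein. The knockouts contain 120 pmol ÷ 8 μg, or 15 pmol per μg. The change is therefore (15 − 20) ÷ 20 × 100 = −25%. The 40% fall per well is larger because it also includes the knockout wells having 20% less protein.

For the final analysis, calculate the ratio for each well, average the triplicates for each pup, and compare the six pups per genotype, keeping their cultures separate. The mean of those ratios may differ slightly from the figure calculated from group averages, and the variation between pups will give you the confidence interval.

On these numbers, report that **ATP content per μg protein was 25% lower in knockout microglia**, at 15 versus 20 pmol/μg.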